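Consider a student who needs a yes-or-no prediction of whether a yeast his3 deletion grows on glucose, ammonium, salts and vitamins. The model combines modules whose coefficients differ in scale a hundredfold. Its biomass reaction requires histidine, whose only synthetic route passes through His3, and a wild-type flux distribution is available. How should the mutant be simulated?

An overlooked bypass is the customary worry, but this network has only one route.

The uneven scales look more troubling, since adding differently scaled terms lets notation decide which solution is best. Minimization of metabolic adjustment (MOMA) sums flux changes, so equivalent models can disagree even on viability, a dependence removed by comparing metabolite turnovers instead.

Yet an objective can choose only among feasible states. With no histidine supplied and none made, every steady state has zero biomass flux. Scaling may well alter where the remaining carbon goes, but the student isn't asking about that.

Ordinary MOMA will therefore serve. Set the His3 flux to zero, run the model as written, and report no growth.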